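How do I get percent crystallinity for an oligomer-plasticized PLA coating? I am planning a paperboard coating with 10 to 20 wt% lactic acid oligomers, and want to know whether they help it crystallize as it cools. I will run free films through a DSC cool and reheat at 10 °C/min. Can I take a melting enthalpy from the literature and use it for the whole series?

Best answer: Not until you know what crystallizes. PLA's α and α′ forms have different melting enthalpies, and people usually choose α′ when the cooling peak is under 100 °C and a small exotherm comes just before melting.

That works for neat PLA. It fails for low-D PLA containing around 15 wt% PEG 1000, which has both features at your cooling rate yet comes out of the cooling step as α. There the wrong choice makes the cooling crystallinity nearly a third larger than it should be. Whether oligomers have the same effect is something you will have to test, as follows.

First, make two standards from neat PLA. Crystallize one at about 85 °C to get α′ and the other at about 140 °C to get α.

Next, put each formulation through your exact cooling program and unload it before any reheating. Record a room-temperature X-ray pattern and see which standard its (110)/(200) and (203) positions agree with. The α reflections lie at slightly higher angles, so mount everything consistently.

Then extend the melt baseline under the cooling curve and integrate from the melt to your chosen temperature T, in °C. Express the heat per gram of PLA, stating whether you count the oligomer in that mass. Divide by 45.7 + 0.74T − 0.0011T² J/g if you found α, or by 20.9 + 0.74T − 0.0011T² J/g if you found α′.

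Handle reheating on its own, because crystals added then need not be the same form. For a sample that cooled to α, you could try keeping that fraction constant and counting heat beyond its share, up to the exotherm, as α′. That recipe is borrowed from PEG blends and has not been validated even for them, so rest your conclusion on the cooling values.

If you have no diffractometer, or a pattern falls between the standards, list both crystallinities as the ends of a range. Claim that the oligomers help only where the bottom of that range is above your oligomer-free control.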